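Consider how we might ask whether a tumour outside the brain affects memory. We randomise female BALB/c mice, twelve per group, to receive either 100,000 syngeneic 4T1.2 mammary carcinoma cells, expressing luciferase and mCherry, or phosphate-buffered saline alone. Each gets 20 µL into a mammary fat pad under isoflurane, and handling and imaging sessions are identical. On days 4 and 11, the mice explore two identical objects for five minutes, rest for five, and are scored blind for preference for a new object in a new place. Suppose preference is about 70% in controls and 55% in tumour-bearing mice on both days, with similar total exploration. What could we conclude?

Let's start with what separates our groups. One receives tumour cells, but also two foreign proteins, so could immunity to luciferase or mCherry impair memory?

We can put rough numbers on that. Our 100,000 cells contain about 20 µg of protein, so reporters at 0.1–1% contribute 20–200 ng, mostly intracellular and without bacterial endotoxin. A specific response takes about a week to build, yet the full 15-point deficit is present on day 4 and is no larger on day 11. Tag immunity would have to act unusually early and then add nothing as it matured. Meanwhile, these cells can release inflammatory mediators from the outset, making them a much likelier cause.

Could the mice simply be too ill to investigate? The day 4 tumour weighs milligrams at most in a 20 g mouse, and similar exploration argues against lethargy large enough to push preference towards the 50% chance level.

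So we can reasonably conclude that implanting this peripheral tumour impairs short-term recognition performance by day 4, well before substantial brain metastasis is plausible, and that the deficit is still present on day 11. We haven't identified the mediator, and because object and location change together, we cannot separate object memory from place memory.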